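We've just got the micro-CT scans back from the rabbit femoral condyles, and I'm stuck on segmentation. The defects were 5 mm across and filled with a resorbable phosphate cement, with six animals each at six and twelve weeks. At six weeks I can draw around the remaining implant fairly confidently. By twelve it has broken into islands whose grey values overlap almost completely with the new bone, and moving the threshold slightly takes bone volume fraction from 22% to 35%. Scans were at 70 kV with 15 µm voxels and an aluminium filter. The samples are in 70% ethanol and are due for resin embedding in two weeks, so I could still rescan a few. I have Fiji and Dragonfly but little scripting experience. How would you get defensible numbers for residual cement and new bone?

I'd use micro-CT for total mineralised volume and let the resin sections settle how much is cement and how much is bone. With that much overlap, no threshold will separate them defensibly at twelve weeks.

Before embedding, rescan two twelve-week samples and one six-week sample at about 45 to 55 kV, with more frame averaging and 5 to 8 µm voxels if they fit. Keep them in sealed tubes, wedged still and wet with ethanol. Lower energy may improve contrast, while smaller voxels reveal texture, though apatitic cement may remain indistinguishable. If it clearly helps, rescan the whole set, even if embedding slips a week.

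In Dragonfly, align a 5 mm cylinder of fixed depth with each drill track. Apply the same mild denoising and one calibrated threshold to separate mineralised material from soft tissue, then report how the result changes when that threshold moves by 5 to 10%.

Next, try the Segmentation Wizard, which needs no scripting and can learn texture and shape. Paint cement, bone and soft tissue on 10 to 20 slices across animals and both time points, train a U-Net, and test it on animals excluded from training. For the six-week scans, outlining every tenth slice and interpolating is a good alternative. Have a second, blinded person repeat a subset.

After embedding, image polished block faces by backscattered SEM, ideally at two or three levels per defect. Osteocyte lacunae and cement microstructure usually distinguish the two, and EDS helps if your cement contains magnesium or strontium. Stained ground sections also work. Cut an orientation notch before rescanning, as it makes matching sections to CT slices much easier.

If the segmentation agrees with the matched sections, report separate 3D volumes along with that agreement. Otherwise, report combined volume from CT and separate area fractions by point counting in Fiji, using the same method at both time points and one value per animal.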